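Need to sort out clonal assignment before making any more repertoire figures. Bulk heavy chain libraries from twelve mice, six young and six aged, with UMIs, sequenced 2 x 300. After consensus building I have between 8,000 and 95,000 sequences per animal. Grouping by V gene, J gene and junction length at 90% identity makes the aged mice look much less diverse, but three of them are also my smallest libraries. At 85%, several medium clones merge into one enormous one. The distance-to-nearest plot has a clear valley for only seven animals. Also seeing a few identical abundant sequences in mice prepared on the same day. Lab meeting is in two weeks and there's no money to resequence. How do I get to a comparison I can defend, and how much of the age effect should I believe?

Treat the age effect as provisional. Clonal expansion in old mice is well established, but unequal sampling could exaggerate it here. You can get a defensible comparison without resequencing.

- Clean up sharing first. Identical sequences with matching UMIs across same-day mice strongly suggest contamination or index misassignment. Keep them only in a clear source animal, otherwise remove them. Different UMIs may reflect real public clones, particularly germline B-1 sequences, so analyze with and without those.
- Use one threshold for everyone, taken from the median valley of the seven clear animals. Repeat at 85, 90 and 95%. The giant clone probably reflects single-linkage chaining, so check whether average or complete linkage splits it.
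- Subsample every mouse to the smallest cleaned library, about 8,000 UMIs, at least 100 times, reassigning clones each time. Report inverse Simpson diversity and top-ten clone share, which depend less on depth than richness does.
- Plot each mouse and compare six against six, with an effect size and confidence interval. Mark preparation day and original depth, and check the three better-sampled aged mice separately, since subsampling cannot fix poor input.

I'd believe an effect that survives all of this, including in those three mice. If it rests on the smallest libraries, present it as unresolved. With RNA libraries, plasma cells can mimic expansion, so also repeat the analysis counting each unique sequence once.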